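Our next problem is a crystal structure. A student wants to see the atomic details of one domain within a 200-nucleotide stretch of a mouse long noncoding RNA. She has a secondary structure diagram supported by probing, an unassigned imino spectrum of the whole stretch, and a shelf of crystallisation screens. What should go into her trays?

A construct cut straight from the diagram could give her a sharp structure of the wrong fold. Native pairing can disappear and return as RNA shortens, sometimes depending on one end nucleotide that probing overlooks. How commonly is unknown, so she should check. She trims both ends in tens, comparing imino spectra with the parent's under identical conditions. She continues beyond failures with asymmetric cuts, then moves one end in single nucleotides wherever neighbours bracket a change. Her trays get the shortest fragment with all core peaks, no new ones and a matching NOESY.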